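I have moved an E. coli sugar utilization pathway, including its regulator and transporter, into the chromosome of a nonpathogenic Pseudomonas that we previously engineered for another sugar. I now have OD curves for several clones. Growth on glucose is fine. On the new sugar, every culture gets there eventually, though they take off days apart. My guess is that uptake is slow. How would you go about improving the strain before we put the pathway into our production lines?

A culture that takes off after days of waiting may consist mostly of mutants, so its curve need not describe the strain you built. Helpful mutants appear at different times and in different numbers, which scatters the starts. Slow uptake alone would more likely make all your clones similarly slow.

I would therefore look for a harmful or overactive part before adding anything. For example, P. taiwanensis carrying a xylose isomerase module with XylE grows well on arabinose with just araCBAD. Including E. coli araE hinders it, even as one copy with its native promoter. Other groups' results are mixed, so let these steps decide your case.

1. Write down the host's deletions and added genes. Your earlier engineering or a native carrier may already supply uptake.
2. Make a version containing only the regulator and enzymes, with their native promoter region.
3. Grow independent clones of each version on both the new sugar and glucose, allowing a week. Keep two numbers per curve: the lag and the exponential slope of ln(OD) against time. Healthy glucose growth says little about a cassette that is induced by another sugar.
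4. Streak your late cultures and test individual colonies again. A single batch can be enough to select fast starters.
5. Read the cassette sequence in fast starters from different cultures. This is your best clue to the culprit. Independent stops or frameshifts in the same gene tell you to try omitting it. Missense changes may only adjust a necessary activity, so see whether deleting that gene abolishes growth.
6. Introduce the change into the unevolved parent. Move it into production lines once it reproduces both the lag and the rate of the isolates.

Return to your uptake idea if the minimal version fails, and then begin with a range of weak promoters.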